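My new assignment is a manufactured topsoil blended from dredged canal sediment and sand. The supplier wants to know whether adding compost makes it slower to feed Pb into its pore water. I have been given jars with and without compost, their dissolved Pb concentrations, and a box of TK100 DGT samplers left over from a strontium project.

The leftover samplers contain TK100, which sheds protons and can apparently dislodge Pb that would otherwise stay sorbed. Supply could look some three to ten times too strong, probably most where buffering is weakest. If compost changes the buffering, I might mistake a smaller artefact for a successful treatment. I will therefore order Chelex samplers, expose both blends identically, and compare their ratios of DGT concentration to dissolved Pb. A lower Chelex ratio will indicate weaker resupply. The TK100 box can wait for Sr or isotope work.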